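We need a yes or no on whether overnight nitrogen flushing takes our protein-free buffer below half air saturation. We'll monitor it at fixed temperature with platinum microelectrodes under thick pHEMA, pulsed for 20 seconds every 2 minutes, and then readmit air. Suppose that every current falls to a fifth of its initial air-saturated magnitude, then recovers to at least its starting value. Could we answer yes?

Hundreds of readings from one sensor raise the possibility that measuring has itself shifted the scale. With these electrodes, your schedule can enlarge the signal by about two thirds over a day, against a few percent for hourly pulses. Chemical alteration of the gel is a possible reason. Reporting an exact concentration would mean restricting the number of pulses.

For your threshold, though, only the direction matters. A gain makes oxygen look higher than it is, so a reading of one fifth means that the true level is about that or lower. Lost sensitivity could fake a fall, but the recovery in air would exclude it.

So you could answer yes. Any pulsing gain would only strengthen the conclusion. Keep your schedule and, given that result, report that flushing takes the buffer below half saturation.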